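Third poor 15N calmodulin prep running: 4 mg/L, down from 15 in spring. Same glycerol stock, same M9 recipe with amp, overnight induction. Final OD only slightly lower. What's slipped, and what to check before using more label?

The best bet is that non-producing cells are taking over. Beta-lactamase clears ampicillin early, so cells that lose the plasmid keep the OD up while making nothing, and a repeatedly warmed glycerol stock can make this worse. Retransform verified plasmid, use fresh carbenicillin at 100 µg/mL, keep the starter short and resuspend it in fresh medium before inoculating.

Next come the reagents, especially old IPTG or a new batch of salts or trace metals. Remake them, and check the shaker temperature and harvest pH, since much below 6.5 suggests acidification. Purification is the third suspect. If it uses phenyl Sepharose, tired resin or too little calcium sends calmodulin into the flow-through, so regenerate the column and load with about 5 mM calcium in excess of any chelator.

Before using more label, run 50 mL unlabelled cultures comparing the old stock with fresh transformants, each in old and fresh reagents, and load equal ODs on a gel. Plate the harvests with and without ampicillin too. If only fresh transformants express well, replace the stock, even if it is still resistant, because host mutations can also kill expression. If fresh reagents rescue both, discard the old ones. Strong bands throughout point to lysis or the column.

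If everything stays weak, grow in LB to OD 0.7, wash into a quarter volume of M9, and induce after an hour's recovery.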